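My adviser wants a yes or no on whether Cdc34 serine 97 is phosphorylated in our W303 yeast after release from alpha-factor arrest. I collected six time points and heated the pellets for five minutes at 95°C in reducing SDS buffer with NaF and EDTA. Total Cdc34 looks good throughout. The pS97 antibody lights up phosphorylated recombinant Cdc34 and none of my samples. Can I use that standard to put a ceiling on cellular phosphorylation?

You cannot, because the standard skipped extraction. Hot SDS extraction can leave pS97 undetectable despite those inhibitors, while total Cdc34 still blots well. First compare it with unheated bead lysis.

Snap-freeze two pellets from one culture and process one your way. Break the other with glass beads in cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors, using three one-minute bursts with cooling. Add SDS loading buffer, then heat only half for five minutes at 95°C. Blot 50 µg of each preparation side by side for pS97 and total Cdc34.

If beads recover a band, repeat the time course that way, leaving out heating if it weakens the signal. Check that the band shifts with tagged Cdc34 and that the antibody ignores excess unphosphorylated protein. If nothing appears, spike your standard in before lysis to test recovery before trying enrichment.

The evidence is qualitative, from one antibody, and does not isolate heat as the cause. Your heated half tests that separately.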